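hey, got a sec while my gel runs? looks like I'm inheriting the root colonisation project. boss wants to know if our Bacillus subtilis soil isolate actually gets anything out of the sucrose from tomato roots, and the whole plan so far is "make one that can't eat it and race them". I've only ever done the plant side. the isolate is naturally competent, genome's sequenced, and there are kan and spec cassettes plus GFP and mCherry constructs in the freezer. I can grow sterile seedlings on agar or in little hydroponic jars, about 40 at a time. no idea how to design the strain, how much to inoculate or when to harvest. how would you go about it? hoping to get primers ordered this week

Racing them is a good plan, but B. subtilis has several routes into sucrose.

1. Check your genome for sacPA (uptake and hydrolysis), sacB and sacC (both cleave sucrose outside the cell). Order primers for all three loci, plus outside checking primers.
2. Join 1 kb flanks to your cassettes by overlap PCR and transform. Replace sacPA first, then the others if growth persists. Be sure to remove the enzyme gene sacA, since another transporter may cover for sacP. Adding lox sites lets you recycle markers with Cre. Losing sacB also removes levan, which can affect biofilms.
3. Confirm that the mutant grows normally on minimal glucose and still fails on sucrose after three days. Also compare broth with and without sucrose. If sucrose inhibits it, possibly through sugar phosphate buildup, losing the race could reflect sensitivity as well as lost food.
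4. Put the reporters at amyE, checking marker compatibility, and make both strains in both colours.
5. Inoculate week-old seedlings in sucrose-free, half-strength MS with washed cells mixed 1:1, at about 100,000 CFU/ml. Use one plant per jar: 24 for the race, split between colour swaps, and 12 for parent against parent. Add four plant-free jars.
6. Harvest half on day 2 and half on day 7. Rinse, vortex with beads, plate and count colours. Divide each mutant:parent ratio by that of the plated inoculum.

A ratio consistently below the control's suggests sucrose helps, which you'd confirm by complementation. If it's a draw, inoculate each strain alone, because the parent can feed the mutant by splitting sucrose externally.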